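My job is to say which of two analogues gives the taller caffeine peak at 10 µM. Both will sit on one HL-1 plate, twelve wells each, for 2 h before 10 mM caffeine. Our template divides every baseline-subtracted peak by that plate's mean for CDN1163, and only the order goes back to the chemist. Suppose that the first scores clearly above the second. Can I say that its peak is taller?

These scores lean on a reference drug, and any unintended contribution to a reference's signal gets passed into every number calculated from it. That could well happen here. Besides raising the peak, CDN1163 can draw half-decay out from about 3 s to 50 s, perhaps by slowing Na⁺/Ca²⁺ exchange, and this may add to its height. Both analogues would then get lower percentages than they deserve.

To mislead me, though, that distortion needs a decision that depends on the size of the percentage, such as a pass mark or a comparison with CDN1163 itself. I'm reporting only an order, and both compounds share one positive divisor. Making it larger can't swap them, and it shrinks their scatter in proportion to their difference.

So yes, a clearly higher score means a taller peak at 10 µM. I'll use the template as it stands.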